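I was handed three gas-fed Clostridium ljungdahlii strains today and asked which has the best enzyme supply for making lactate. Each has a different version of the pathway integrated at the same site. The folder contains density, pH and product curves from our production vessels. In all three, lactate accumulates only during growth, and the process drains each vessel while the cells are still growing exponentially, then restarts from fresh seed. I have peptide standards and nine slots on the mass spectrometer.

I will harvest at mid-exponential phase, because that is when these cells make the product. I would move a lone harvest to early stationary phase if production continued as growth ended. In such batches, strains that start alike can drift apart, and expression from a plasmid can sink despite antibiotic. Here lactate is made only during growth, and the vessel is emptied before any plateau. There is no late production period for an ordinary sample to miss.

The curves in the folder will serve as my pilot. I will pick a sampling density for each strain in the middle of its exponential range and use the same vessels, since densities do not transfer reliably between bottles and fermenters.

Nine slots give me three independent cultures per strain. They all need the same medium, pH regime and antibiotic exposure, if any, with enough gas that none is starved. Otherwise I could end up ranking the conditions.

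From each culture I will draw 15–50 mL, toward the upper end if it is thin. I will chill it, centrifuge at 4,000 × g for 10 minutes at 4 °C, and put the pellet at −80 °C. The supernatant goes for lactate analysis.

The peptide standards will give me each enzyme in nanograms per microgram of soluble protein. I want sums for each operon as well as the whole pathway, so that a weak part stays visible. I will also measure a native carbon-fixation enzyme for comparison, though I cannot treat it as fixed. Any surprisingly low strain gets checked for deletions in the insert.

Last, I will set the ranking beside the lactate titers at draining. If they disagree, I will recommend the strain with the better titer. I can book all nine slots for the usual exponential samples.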